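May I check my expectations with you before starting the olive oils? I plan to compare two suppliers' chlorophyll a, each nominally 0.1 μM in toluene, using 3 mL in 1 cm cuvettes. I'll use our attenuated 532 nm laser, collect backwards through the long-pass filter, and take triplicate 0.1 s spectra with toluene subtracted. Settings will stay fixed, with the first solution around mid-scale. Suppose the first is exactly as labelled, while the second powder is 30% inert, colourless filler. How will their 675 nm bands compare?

If this comparison misled you despite clean blanks and matching triplicates, I would first suspect a nonlinear response, which neither check reveals. Could the stronger solution reabsorb more of its own emission? With a red-band absorption coefficient of roughly 80,000 per molar per centimetre, 0.1 μM gives an absorbance near 0.008, and much less at 532 nm. That costs at most about 2% of the emission and shifts the ratio by under 1%. I would need at least ten times the concentration to worry. Self-quenching is even less plausible, with molecules roughly 250 nm apart.

Could subtraction hide detector saturation? The raw signal would have to approach full scale, but your brighter solution sits around mid-scale. Toluene's C–H Raman bands fall near 630–635 nm, so they add no large hidden background at 675 nm. Neither route to a wrong answer looks likely here.

With both solutions prepared by powder mass, the second contains 0.07 μM chlorophyll a. I therefore expect its 675 nm band to have the same position and shape, with about 70% of the first band's height and area. Your comparison should work as planned.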